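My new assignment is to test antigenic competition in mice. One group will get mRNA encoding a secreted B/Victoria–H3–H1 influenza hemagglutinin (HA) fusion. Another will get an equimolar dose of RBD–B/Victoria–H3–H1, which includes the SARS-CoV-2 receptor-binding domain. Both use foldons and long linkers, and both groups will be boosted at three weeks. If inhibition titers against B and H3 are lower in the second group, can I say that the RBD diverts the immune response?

A longer RNA usually raises concern about delivering fewer copies, but these doses are matched by moles.

Yet the treatment does change two things: it introduces an antigen, and it covers what used to be the start of the protein. Wherever an addition occupies another domain's terminus, it may alter the quality of that domain. An apparent contest between immune responses could then originate in the immunogen itself.

In my second group, B HA no longer follows the signal peptide. That placement can lower B titers in spite of foldons and long linkers, and H3 can drop while H1 holds. Probably B HA needs a free, properly processed N-terminus, although nobody has established that and the evidence involves a single strain. So even a loss extending beyond the new junction would not demonstrate competition. I could end up crediting the immune system with an effect of construct order.

I should put B HA first in both groups and attach the RBD at the C-terminus, as B–H3–H1–RBD. The three foldons can stay. This order preserves the HA responses in mice while raising similar RBD-binding IgG, so the supposed competitor is still present.

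I will verify full-length secretion, measure RBD IgG, and calculate the geometric mean inhibition titer ratio and confidence interval for each strain against the three-HA control. If I retain the RBD-first group, a loss confined to it will point to position. The test of competition itself must use the construct with B first and the RBD last.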